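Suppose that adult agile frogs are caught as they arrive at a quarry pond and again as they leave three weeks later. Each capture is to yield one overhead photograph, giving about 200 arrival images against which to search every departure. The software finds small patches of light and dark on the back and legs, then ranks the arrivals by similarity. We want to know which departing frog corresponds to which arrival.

A photograph records pigment, surface reflections and shadows from the body's relief, all arranged by posture. The pigment pattern identifies the frog, but the software responds to contrast from any source. We must therefore remove the other contributions or hold them constant.

Blotting reduces reflections, and shade softens shadows, but hollows still receive less light than bumps. Water is optically much closer to skin than air is, so covering the frog suppresses gloss. It also largely removes the relief shadows. Hence we briefly immerse a rinsed frog in shallow, amphibian-safe water.

Posture remains. A seated frog conceals leg markings, while a swimmer displays them differently in every frame. Hence an assistant holds the ankles, clear of the pattern, and gently draws the legs back, stopping short of straight and avoiding any twist.

Finally, we must introduce no new contrast, which requires clean, still water, a plain container, shade, no flash and a camera square to the back.

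Practical confirmation extends only to indoor, within-season matching. Check yours by dividing the number of verified recaptures not ranked first by the number queried.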